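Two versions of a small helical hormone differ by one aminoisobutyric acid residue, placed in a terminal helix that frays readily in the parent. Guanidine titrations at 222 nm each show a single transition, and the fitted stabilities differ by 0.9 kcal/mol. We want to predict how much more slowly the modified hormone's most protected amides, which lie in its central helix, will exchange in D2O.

Suppose the terminal helix and core open independently. Ellipticity depends on both folded fractions:

θ = θ_0 + a·f_helix + b·f_core.

Under EX2 conditions, core exchange depends only on the core's small opening constant:

k_observed ≈ K_core·k_intrinsic.

Stabilizing the terminal helix shifts θ, and therefore the two-state fit, but leaves K_core unchanged. Hence expect little core slowing, with exp(ΔΔG_CD/RT) as a likely ceiling. Sample both hormones identically and calculate the global gain as RT ln(k_parent/k_variant) from core amides. Independence is an idealization with limited experimental support, so test for stronger slowing beside the substitution.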